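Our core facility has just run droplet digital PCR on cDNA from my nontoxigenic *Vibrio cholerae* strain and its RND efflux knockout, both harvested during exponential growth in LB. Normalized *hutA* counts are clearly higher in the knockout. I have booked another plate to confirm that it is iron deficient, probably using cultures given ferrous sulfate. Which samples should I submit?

Submit both strains and a *cpxR* deletion of each, and count *irgA*, *tonB1* and *vibF* transcripts along with *hutA*. Efflux loss activates Cpx stress signaling, which raises *hutA* RNA without iron deficiency, however precisely you count it. Ferrous sulfate cannot settle this because iron switches Cpx off too, as does blocking siderophore production.

Compare normalized counts between each knockout and its matching parent. A lone *hutA* excess that vanishes without CpxR gives no evidence of deficiency in LB. An excess across several genes that survives the deletion supports Fur derepression.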